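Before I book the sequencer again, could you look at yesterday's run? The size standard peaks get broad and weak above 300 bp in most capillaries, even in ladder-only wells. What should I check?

Old polymer or running buffer is the likeliest cause, since the ladder-only wells clear your PCRs. Replace both, especially if the polymer has been loaded for more than a week or two, then flush out any bubbles and refill the array.

Look at yesterday's current and temperature logs too. Erratic current suggests bubbles or a leak around the pump block, while drifting temperature points to the oven.

Before booking a full run, ask for one injection of ladder in fresh Hi-Di, denatured at 95 °C for three minutes and chilled. Include a few wells made with yesterday's formamide, and discard that batch if only those look bad. If everything is still broad, the array is probably worn, so have the facility check its injection count and replace it.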